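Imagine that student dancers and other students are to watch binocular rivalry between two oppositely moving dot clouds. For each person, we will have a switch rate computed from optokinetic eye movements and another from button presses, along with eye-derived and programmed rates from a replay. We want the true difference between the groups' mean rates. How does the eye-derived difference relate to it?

Every detection is either real or false. With true rate R, fraction caught p and false-detection rate f, the detected rate is

D = pR + f.

At least one detector overcounts slow switchers and undercounts fast ones. Constant f and constant p below 1 would produce this, though that explanation is unproven. Under it, D exceeds R below R = f/(1 − p) and falls short above. Correlation ignores offset and positive scaling, so it can remain excellent.

For groups A and B,

ΔD = p_A R_A − p_B R_B + (f_A − f_B).

With shared p and f, this reduces to pΔR, a shrunken difference. Otherwise, ΔD can be larger, smaller, or nonzero when ΔR is zero.

Hence, plot D against both button and programmed rates, covering slow to fast in each group, and compare slopes and offsets with the identity line. Replay matters because noisy presses can flatten a line themselves. Inverting the fit may not recover R, so report raw rates.

Accept the gap if points follow identity. Call it a probable underestimate if the groups share one flattened line against each reference. If errors are unequal or unknown, verify it another way.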